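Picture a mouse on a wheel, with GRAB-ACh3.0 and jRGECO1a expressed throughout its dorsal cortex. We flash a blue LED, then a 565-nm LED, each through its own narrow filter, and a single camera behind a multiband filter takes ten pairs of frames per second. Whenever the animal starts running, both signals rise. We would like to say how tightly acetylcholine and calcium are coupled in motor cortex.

Most people subtract scaled red frames from green frames and correlate, which assumes the red frames are clean. But a phosphor-converted 565-nm LED also produces violet light near 425 nm. That can slip through its narrow filter and light up the acetylcholine sensor, so you partly correlate that sensor with itself.

Add a 450-nm longpass to that LED. How much does it matter? That isn't established, so image a green-only animal with the longpass in and out. Dimming beyond ordinary transmission loss means your recordings need repeating. Subtract and correlate only after that.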